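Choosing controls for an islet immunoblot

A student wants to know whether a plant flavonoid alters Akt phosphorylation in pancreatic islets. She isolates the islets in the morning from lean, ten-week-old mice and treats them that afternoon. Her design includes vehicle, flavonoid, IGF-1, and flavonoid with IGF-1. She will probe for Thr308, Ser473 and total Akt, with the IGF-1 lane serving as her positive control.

A ligand-only control can fail in human islets that have undergone isolation, shipment and culture. Even without donor diabetes, prolonged mTOR/S6K1 feedback on IRS proteins may blunt their response. Supplying MSDC-0160 with IGF-1 for 90 minutes can then recover phosphorylation at both sites, although laboratories disagree and the benefit needs local confirmation.

This student's islets come from lean young mice and are used on the day of isolation. They have none of that shipping and culture history, so her conventional control is appropriate. A sensitizer would only complicate the interpretation.

She should rest equal groups in serum-free medium for an hour or two, expose them to flavonoid or vehicle, and add 100 ng/mL IGF-1 to the designated tubes for about ten minutes. She then washes them on ice and lyses them with phosphatase and protease inhibitors present. Each phospho-Akt band is divided by total Akt and reported as a multiple of vehicle from the same isolation. A consistent IGF-1 response across independent isolations validates the control, and the flavonoid lanes can be read normally.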